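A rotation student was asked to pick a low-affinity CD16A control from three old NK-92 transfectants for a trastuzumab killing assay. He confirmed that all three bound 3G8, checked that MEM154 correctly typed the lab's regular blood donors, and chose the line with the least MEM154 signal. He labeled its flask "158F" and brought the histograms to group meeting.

He may have picked a V line with little receptor. NK-92 transfectants tend to carry much less CD16A than blood NK cells, which is probably why even V lines can look nearly negative with MEM154 despite binding 3G8 well. Getting the donors right does not validate the stain at that lower density. He should remove the label and sequence cDNA from all three lines through codon 158, including parental and no-reverse-transcriptase controls. The low-affinity control must be a line whose transgene reads F, regardless of which histogram is dimmest.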